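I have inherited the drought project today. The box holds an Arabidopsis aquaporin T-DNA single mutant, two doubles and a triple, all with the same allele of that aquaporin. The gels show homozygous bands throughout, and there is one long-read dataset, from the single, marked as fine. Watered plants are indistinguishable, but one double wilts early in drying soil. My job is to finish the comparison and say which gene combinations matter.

Can I let that dataset stand for all four lines? I would be assuming that every parent taken from the stock had the same structure around the insertion. The gels cannot tell me that, since they only show T-DNA present and intact allele absent. If the packet held several versions, each cross could have fixed a different one. Something might also have changed during breeding. Healthy watered plants are little comfort when an effect could appear only under drought.

So most of my budget goes on reading each line directly. I will first look up which plant founded each one and find the seed generation that went into the drying pots. Then I will get long reads from all four and make four separate assemblies of the locus.

Good junctions will not be enough, because a duplication can be longer than any read. I need windowed depth over several hundred kilobases on both sides, divided by the genome-wide median. Around 1 is ordinary, 1.5 suggests a heterozygous duplication, and 2 suggests a homozygous one. Split reads should tell me where it ends and which way it faces.

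If I find something, I will design a breakpoint PCR and test individuals from each line and the original packet. Detection probability is 1 − (1 − p)^n, so 14 random plants give me about a 95% chance of catching a type present in a fifth of them.

Two slow jobs can start now. I will dry down the parental stock and score each plant, since an average would blur distinct classes. I will also rebuild the wilting double with an independent allele of the shared aquaporin. Wilting should follow the knockouts across alleles, and I will check whether it cosegregates with any variant.

I have no good estimate of how common this problem is. My report will give structures only for lines I have examined.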